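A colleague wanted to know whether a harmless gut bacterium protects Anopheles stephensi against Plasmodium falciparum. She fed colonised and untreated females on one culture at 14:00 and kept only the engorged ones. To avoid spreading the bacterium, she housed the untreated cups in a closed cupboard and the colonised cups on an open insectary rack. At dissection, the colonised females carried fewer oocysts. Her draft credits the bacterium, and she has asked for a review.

The conclusion is premature, because the cupboard kept only the controls dark. In Anopheles coluzzii, darkness from a few hours before feeding until the next morning raises both oocyst prevalence and intensity, even when the feeding hour matches and meals are similar in size. Her shared start time and selection of engorged females therefore cannot be relied on. Dark controls could make an inactive bacterium look protective. That evidence comes from one colony, so the direction needs verifying in her species.

No reanalysis can separate housing from treatment here. She should repeat the feed with every cup dark for three hours beforehand, under foil during the meal, and in an opaque container for about 18 hours afterwards, then resume the 12:12 cycle. Separate, identical containers will keep the groups apart. Both groups belong in each location, with temperature and humidity checked inside.

Adding lit, untreated cups in the same incubator as dark ones, over several feeds, would measure the lighting effect. She should then report protection as 100 × (1 − treated/control) for both prevalence and intensity, using only identically lit groups.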